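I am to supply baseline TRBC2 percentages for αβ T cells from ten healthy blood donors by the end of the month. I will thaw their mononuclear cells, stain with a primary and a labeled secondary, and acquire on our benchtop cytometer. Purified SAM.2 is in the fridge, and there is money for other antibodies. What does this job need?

My clone will affect my answer: stained indirectly, SAM.2 calls fewer cells positive than JX1.1. Labs don't all agree, so I'll try both on several donors, each alongside JOVI.1 for TRBC1. I want two distinct clusters and little else. Many double negatives beside a crisp TRBC1 population would suggest missed cells, and dropping them would still bias my percentage.

If neither pair validates, I can report these healthy donors' TRBC1-negative fraction as inferred, provided both TRBC1 peaks are clean. Otherwise, I'll take the better pair and count TRBC2+ cells over all αβ T cells.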